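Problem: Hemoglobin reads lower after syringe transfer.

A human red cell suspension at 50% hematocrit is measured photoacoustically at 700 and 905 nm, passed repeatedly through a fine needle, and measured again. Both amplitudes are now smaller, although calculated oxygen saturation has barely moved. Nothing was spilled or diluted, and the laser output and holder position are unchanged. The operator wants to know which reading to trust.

In concentrated blood, near-infrared photoacoustic estimates of hemoglobin track intact cells, dropping about one percent for each percent lysed even when the released hemoglobin remains present. Both readings may therefore be sound, with needle shear explaining the difference. Saturation hardly changes because a shared loss cancels in a ratio. Raising the gain to restore the old value would only hide the damage.

To quantify it, divide each peak-to-peak amplitude by fluence and gain. Insert the extinction coefficients for each wavelength into P = εHb·a + εHbO2·b and solve the pair. Call a + b before transfer T0 and afterward T. The broken fraction is approximately 1 − T/T0, and the remaining hematocrit is the original spun value times T/T0. Heavy damage tends to be overstated, so correct it against untransferred blood mixed with 0–30% of its own clarified lysate.

This diagnosis has only modest experimental backing. Confirm it by spinning the sample, which should reveal fewer packed cells and a red supernatant, and by assaying the whole suspension, which should show unchanged total hemoglobin.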